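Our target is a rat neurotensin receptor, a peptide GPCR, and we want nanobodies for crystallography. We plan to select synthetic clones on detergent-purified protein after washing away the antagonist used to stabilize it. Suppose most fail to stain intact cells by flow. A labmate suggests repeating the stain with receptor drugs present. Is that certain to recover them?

Run the extra wells, but no, recovery is not certain. Antagonist-dependent staining is known for losartan-purified human angiotensin II type 1 receptor, among synthetic clones enriched for extracellular binding and agonist competition. For your receptor it is a risk, and drug-free staining alone could make you discard real surface binders. Compare no ligand, your exact purification antagonist, two other antagonists and agonist, since a clone may need an unfamiliar drug. Use 250 nM nanobody, saturating ligand throughout and ligand-matched, receptor-negative controls. Keep specific binders and leave the negatives unassigned.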